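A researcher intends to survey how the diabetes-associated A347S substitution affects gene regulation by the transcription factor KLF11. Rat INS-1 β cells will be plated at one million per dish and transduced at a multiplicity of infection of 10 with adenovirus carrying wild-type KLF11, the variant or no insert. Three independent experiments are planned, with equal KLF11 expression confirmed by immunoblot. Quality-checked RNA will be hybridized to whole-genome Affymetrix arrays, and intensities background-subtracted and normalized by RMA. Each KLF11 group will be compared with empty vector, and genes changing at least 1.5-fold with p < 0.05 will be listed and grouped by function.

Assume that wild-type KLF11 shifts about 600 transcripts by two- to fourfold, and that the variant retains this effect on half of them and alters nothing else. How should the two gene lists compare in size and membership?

I first wonder whether testing so many transcripts could swamp the lists. Among roughly 20,000 tests, p < 0.05 alone would admit about 1,000 by chance. But each must also change 1.5-fold, or 0.58 log2 units. With a plausible replicate standard deviation of 0.15 to 0.2, that is roughly three and a half to five standard errors, so I expect a few to a few dozen false entries.

Could hybridization or normalization distort things? RMA assumes broadly similar intensity distributions, which should hold when only a few percent of transcripts move. Arrays do compress fold changes, so some weakly expressed twofold targets will be missed, but most two- to fourfold effects should clear both cutoffs. The empty virus and matched KLF11 expression take care of transduction and dose.

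I therefore expect a wild-type list approaching 600 transcripts and a variant list about half as long, approaching 300. The variant list should sit almost entirely within the wild-type list, with changes in the same direction, leaving about 300 unique to wild type. The few apparently variant-only genes will be chance hits or shared targets that narrowly missed the wild-type cutoff. That pattern would correctly indicate partial loss of function.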